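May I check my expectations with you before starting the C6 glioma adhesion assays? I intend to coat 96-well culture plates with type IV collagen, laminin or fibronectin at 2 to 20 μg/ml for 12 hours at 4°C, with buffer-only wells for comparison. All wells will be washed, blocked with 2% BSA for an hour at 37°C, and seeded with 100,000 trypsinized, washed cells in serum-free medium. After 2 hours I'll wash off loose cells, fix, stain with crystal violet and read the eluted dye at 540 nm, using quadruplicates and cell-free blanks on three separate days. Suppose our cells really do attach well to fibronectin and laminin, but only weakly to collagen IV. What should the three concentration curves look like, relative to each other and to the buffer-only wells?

I'll trace the signal from the coating onward. Protein adsorbs overnight, the excess washes away, and albumin covers the remaining plastic. Could the albumin create or hide adhesion? BSA is a poor attachment substrate, and serum-free medium supplies no vitronectin or fibronectin to coat it. It mainly fills gaps and is unlikely to bury or displace much of these far larger proteins. To change the ranking, it would have to support substantial attachment, which the blocked buffer-only wells would reveal, or selectively mask one coating, which I have little reason to expect.

Next come the cells. Washing removes the trypsin, and two hours is ample for attachment after an ordinary brief harvest, while leaving little time to proliferate or lay down their own matrix. Loose cells leave in the wash, and those remaining retain dye roughly in proportion to their number. The blanks account for dye held by plastic and protein.

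I do wonder about the ceiling. Seeding 100,000 cells on roughly 0.32 cm² is enough to cover the floor, so good coatings may level off because space runs out. That could compress a small difference between fibronectin and laminin, but it would not make weakly held cells on collagen survive washing. Dark eluates can be diluted if they exceed the reader's linear range.

I expect the fibronectin and laminin curves to rise well above the buffer-only wells and flatten toward the upper concentrations, possibly being near their plateau already at the low end. Collagen IV should give a much lower, shallower curve, at or modestly above the buffer-only level, which should itself sit only a little above the cell-free blanks. The plan should show that pattern as it stands, though I wouldn't read matching fibronectin and laminin plateaus as proof of equal adhesion strength.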